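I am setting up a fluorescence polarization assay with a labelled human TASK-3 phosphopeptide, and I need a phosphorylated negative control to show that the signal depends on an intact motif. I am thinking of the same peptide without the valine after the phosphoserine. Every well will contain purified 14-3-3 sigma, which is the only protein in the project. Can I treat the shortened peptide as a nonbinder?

Yes, that is a suitable control for your assay.

This deletion causes trouble when people take its poor surface expression to mean that it cannot bind any 14-3-3. In cells it is poorly phosphorylated, and when the phosphate is supplied, it still binds most isoforms at low micromolar concentrations. With those isoforms, your intended negative control would give a real binding curve.

You are using only sigma, however, and the deletion makes sigma binding too weak to measure even with the phosphate present. Treating it as a binding knockout is correct here. You have no need for an isoform panel, and a purified assay with phosphorylated peptides gives you no reason to examine phosphorylation in cells.

Use both labelled peptides at the same concentration, for example 10 nM, and run the same sigma dilution series against each. Include peptide-only wells for the baseline. Fit the parent's curve as usual, and list the shortened phosphopeptide in your methods as the negative control for sigma binding.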